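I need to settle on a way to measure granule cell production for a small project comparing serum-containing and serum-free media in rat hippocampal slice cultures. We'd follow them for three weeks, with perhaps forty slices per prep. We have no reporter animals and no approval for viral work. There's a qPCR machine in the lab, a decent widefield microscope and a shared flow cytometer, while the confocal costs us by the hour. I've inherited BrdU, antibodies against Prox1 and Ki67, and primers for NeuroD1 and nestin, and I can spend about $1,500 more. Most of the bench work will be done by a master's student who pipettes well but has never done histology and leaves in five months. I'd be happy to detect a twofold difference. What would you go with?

I'd count EdU-positive, Prox1-positive nuclei by flow cytometry. This identifies new granule cells, suits a good pipettor, and avoids imaging slices whose thickness differs between media. EdU also avoids BrdU's harsh denaturation. A kit, secondary antibody and counting beads should fit your budget.

1. Split each prep between media, matching septotemporal level, for four pools of five slices each.
2. Give 10 µM EdU for 24 hours around day 7 and harvest on day 21.
3. Dounce each pool in cold nuclei buffer with 0.1% Triton, filter, and fix briefly. Use BSA-coated tubes to limit losses.
4. Run the click reaction, then stain for Prox1 and DNA. Gate on singlets, using no-EdU and no-primary controls and cortex as a Prox1-low comparison.
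5. Report double-positive nuclei per slice and as a fraction of Prox1-positive nuclei. Aim for four or five independent preps, started a week or two apart, and treat prep as n.

Spend the first month on a pilot, starting with fresh dentate, to confirm that Prox1 separates clearly and cultured pools yield at least 100 double-positive events. Production can fall steeply in the first week, so include a pulse at plating, and label earlier if day 7 yields too few. If either check still fails, stain whole slices and buy confocal time for blinded dentate stacks, which is also better if cell position matters.

Skip NeuroD1 and nestin qPCR. Bulk NeuroD1 can stay flat in cultured slices while granule cell production collapses, so it could make both media look fine, and serum's effects on glia will confound nestin.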